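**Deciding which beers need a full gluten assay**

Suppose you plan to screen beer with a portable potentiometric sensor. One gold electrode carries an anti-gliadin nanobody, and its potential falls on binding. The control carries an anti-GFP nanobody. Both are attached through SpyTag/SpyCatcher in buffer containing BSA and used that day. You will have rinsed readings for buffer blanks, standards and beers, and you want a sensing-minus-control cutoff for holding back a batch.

Beer contains protein, and your blanks do not. Despite BSA, nontarget proteins can raise this control's potential even after rinsing, and subtraction makes that rise look like gluten.

Read each electrode separately after repeated blanks, then after gluten-free beer and a rinse. If the control shifts beyond blank variation, first try storing both electrodes overnight at 4 °C in 10 nM lysozyme in 1× PBS. This treatment is unproven for beer, so repeat the check and confirm that added gliadin still registers. Once controls are quiet, place the cutoff three standard deviations beyond their mean response.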